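When a cell glows, how do we know what it is? Zebrafish researchers use a fluorescent tag to find the heart's pacemaker. Yet the tag also marks the heart's outer layer, and in one mutant those cells accumulate and imitate an enlarged pacemaker where none exists.

Cancer researchers have a similar difficulty with a mouse line built to delete genes in glia, the nervous system's support cells. It also acts in rare skin blood vessel cells, which can produce tumors of their own. Each tool reaches further than its name suggests.

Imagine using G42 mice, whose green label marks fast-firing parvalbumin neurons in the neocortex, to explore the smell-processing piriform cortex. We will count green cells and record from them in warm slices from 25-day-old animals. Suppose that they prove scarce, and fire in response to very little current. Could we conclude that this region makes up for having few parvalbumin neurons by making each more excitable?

That story assumes that green means the same thing in both places, although a genetic tag can be active in different cells in different tissues. As in the fish heart, a change in which cells glow would pass for a change in the cells we care about. We would underestimate their number and overestimate their excitability.

In fact, the scarce piriform G42 cells are a different physiological type. They slow during sustained firing, peak near 70 spikes per second, and have about six times the electrical resistance of typical local parvalbumin cells. Whether they even contain parvalbumin is unsettled. To learn about the class, count and record cells marked by another line, PV-Cre, and confirm them by staining. Keep the G42 cells separate, using green neocortical cells in the same slices to check the recording technique.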